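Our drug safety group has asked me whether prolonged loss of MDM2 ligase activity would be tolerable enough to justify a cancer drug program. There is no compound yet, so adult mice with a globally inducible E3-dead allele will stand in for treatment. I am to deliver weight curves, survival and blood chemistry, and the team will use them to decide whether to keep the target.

I should induce subcutaneously, with protocol cover, giving mice over 20 g four daily tamoxifen doses of 3, 2, 2 and 2 mg. Putting that oily dose into the peritoneum while p53 rises can wreck the intestine in mutants alone. With controls unaffected, we would mistake this for lethal target toxicity and might drop the program. Delivery under the skin can spare the gut while switching cells about as efficiently. Because the supporting data are few, I will first confirm recombination, p53 buildup and intact gut histology in a small pilot.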